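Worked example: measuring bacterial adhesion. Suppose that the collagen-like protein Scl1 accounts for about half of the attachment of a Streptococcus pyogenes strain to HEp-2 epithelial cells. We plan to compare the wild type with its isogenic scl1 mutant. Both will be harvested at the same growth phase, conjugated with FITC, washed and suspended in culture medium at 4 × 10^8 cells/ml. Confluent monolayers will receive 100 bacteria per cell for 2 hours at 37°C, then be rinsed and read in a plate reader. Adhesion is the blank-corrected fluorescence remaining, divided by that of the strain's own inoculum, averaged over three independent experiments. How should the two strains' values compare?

Dividing retained fluorescence by each strain's own inoculum signal estimates the fraction of added bacteria that remains attached. Any difference in labelling brightness therefore cancels. Bacterial division during the two hours shares the existing dye among daughters without creating more, so it has little direct effect on that fraction.

The main concern is that FITC reacts with surface amines, including lysines on adhesins, and could alter binding. To erase the expected difference, it would have to largely disable Scl1 or create enough nonspecific sticking to swamp its contribution. Ordinary labelling modifies only a fraction of the available amines, attachment involves many adhesin copies, and both strains receive the same treatment. A modest shift in absolute adhesion is plausible, but selective loss of Scl1 function is unlikely. Rinsing may also leave some nonspecifically retained bacteria, which would narrow the difference slightly, but these would have to rival true attachment to obscure it.

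The mutant should therefore give about half the wild-type value. For illustration, if 10% of the wild-type inoculum fluorescence remains, about 5% of the mutant's should remain, with the residual attachment reflecting other adhesins.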